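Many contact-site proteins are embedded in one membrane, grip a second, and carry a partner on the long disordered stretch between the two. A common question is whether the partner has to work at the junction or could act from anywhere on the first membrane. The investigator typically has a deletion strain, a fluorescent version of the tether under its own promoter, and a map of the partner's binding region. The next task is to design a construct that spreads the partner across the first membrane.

Graft only the partner-binding region, with a spacer, onto a well-behaved resident of the target membrane. Simply deleting the second anchor can fail because a long linker may need both ends attached. Yeast Ist2 without its plasma-membrane-binding end mislocalizes and appears to aggregate even under its own promoter, and a substitute anchor rescues it. A truncation's phenotype may therefore reflect lost functional protein. The graft is untested, and reports on free linkers differ between labs, so image several designs beside the truncation, the full-length protein and an organelle marker before interpreting any phenotype.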